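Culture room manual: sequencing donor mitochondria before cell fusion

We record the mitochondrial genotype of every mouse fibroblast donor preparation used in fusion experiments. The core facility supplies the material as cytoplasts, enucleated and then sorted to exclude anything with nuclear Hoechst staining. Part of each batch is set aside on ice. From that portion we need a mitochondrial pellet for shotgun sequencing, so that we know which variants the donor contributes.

Use conventional two-speed fractionation for these batches. A third, intermediate speed earns its place when nuclei are present during homogenization and their DNA fails to settle at 1,000 × g, as happens with moth thorax. One then finds by qPCR a force that drops the nuclear material and recovers mitochondria from the liquid above. Sorted cytoplasts have already lost their nuclei, so that precaution has no purpose here.

1. Wash the cytoplasts in chilled buffered saline, because this removes sorting fluid and leftover medium.
2. Break them with a Dounce homogenizer in ice-cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. The sucrose protects the released organelles from swelling.
3. Give the lysate 10 minutes at 1,000 × g and 4 °C to settle unbroken cytoplasts, and move the supernatant to a clean tube.
4. Give that tube 10 minutes at 13,000 × g and 4 °C. A single collection keeps both heavier and lighter mitochondria, which preserves yield.
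5. Purify DNA from the sediment and submit it under the batch number, so that the genotype can be matched to its fusion.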